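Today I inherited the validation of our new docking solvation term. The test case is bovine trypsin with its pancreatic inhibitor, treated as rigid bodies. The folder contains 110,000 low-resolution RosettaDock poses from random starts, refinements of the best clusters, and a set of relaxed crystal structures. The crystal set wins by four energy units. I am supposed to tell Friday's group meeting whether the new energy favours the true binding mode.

I can't say yet. The native was placed inside its funnel, whereas deeper rivals could have escaped all those short searches. Further cluster polishing would only revisit known basins. I'll generate competitors by low-resolution replica exchange, using four independent runs at three temperatures spanning mostly bound to mostly unbound. After dropping the hottest level and interchain scores above +10, I'll refine everything else exactly like the native. I'll report a provisional pass only if replicas repeatedly bind and unbind, the runs populate the same regions, and the native's interface energy stays clearly lowest.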